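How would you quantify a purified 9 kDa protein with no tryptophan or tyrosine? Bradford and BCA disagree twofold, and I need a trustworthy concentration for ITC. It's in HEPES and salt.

I'd send an aliquot of the final, dialysed stock for quantitative amino acid analysis, ideally in duplicate. It is typically good to 5 to 10%. Tell the facility your sequence and buffer. Bradford and BCA both depend on composition, so either could be wrong against BSA, and averaging won't help.

There are also good in-house options:

- Absorbance at 205 nm is the best same-day method, using a sequence-specific coefficient from the Anthis and Clore calculator. HEPES absorbs strongly there, so thoroughly desalt an aliquot into 5 to 10 mM phosphate. Read in quartz against matched buffer, expecting about 0.6 for 20 µg/mL over 1 cm.
- Ellman's assay works if you have a known number of fully reduced cysteines and no reducing agent.
- SEC with refractive index detection suits you if there is a SEC-MALS nearby, provided column recovery is good.

Desalting changes the concentration, so run BCA on both the desalted sample and your ITC stock, and use their ratio to carry the A205 result back. Freeze some calibrated aliquots as your standard for future preps.

If you need to titrate now, save some stock and refit later. Put this protein in the cell if its partner is accurately quantified, because cell concentration errors mainly shift n, whereas syringe errors also distort ΔH and Kd.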